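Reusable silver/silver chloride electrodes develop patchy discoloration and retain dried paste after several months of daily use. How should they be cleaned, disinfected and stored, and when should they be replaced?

Wash them straight after each use, disinfect briefly, and store them dry and dark. Patchy darkening is often harmless, because silver chloride changes color in light, but dried paste raises impedance and prevents proper disinfection.

- To clean them, soften the paste in warm water for five to ten minutes, then use mild detergent and a soft toothbrush or cotton swab. Repeat for stubborn deposits, and finish with distilled water. Keep connectors dry, and avoid scraping or polishing, which strips the coating from plated electrodes. Ultrasonic cleaning helps if the manufacturer allows it.
- To disinfect them, use a product the manufacturer approves, for its labeled contact time, then rinse well. Quaternary ammonium products or 70% alcohol are common for intact skin, although alcohol can harden insulation. Electrodes used on abraded skin may need high-level disinfection under your local rules, and disposables are often easier there. Avoid bleach and autoclaving unless specifically permitted, and don't soak overnight.
- To store them, air-dry fully and hang or loosely coil the leads, keeping the electrodes away from other metals.

After a thorough clean, test doubtful electrodes alongside a new one in 0.9% saline in a plastic bowl. Let them settle for ten minutes, then record for a few minutes and gently flex each lead. Impedances should be low and similar, typically around 1 kΩ or less, with quiet, stable traces. Jumps during flexing mean a broken wire.

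Replace any that remain noisy, drift, show much larger offsets than the rest, or have cracked insulation, green corrosion, flaking or residue you can't remove. Bright silver showing through a plated electrode means it needs rechloriding or replacing. Sintered electrodes are the same material throughout, so they can often be revived with very fine abrasive paper if the maker permits, and they last longer under daily use.

It helps to keep a cup of water beside the chair and drop the electrode ends in as they come off, so the paste never dries.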